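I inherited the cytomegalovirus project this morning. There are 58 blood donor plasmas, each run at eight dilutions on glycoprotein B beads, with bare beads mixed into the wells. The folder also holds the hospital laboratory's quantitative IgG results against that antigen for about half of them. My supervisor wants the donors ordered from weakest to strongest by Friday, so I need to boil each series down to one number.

My reflex is EC50, but that presumes everyone climbs to the same ceiling. Bead plateaus can sit orders of magnitude apart, and dividing a curve by a hundred leaves its midpoint untouched. I could be throwing away the very difference I need.

I'll overlay the raw curves first. If their tops spread widely, I'll subtract the bare beads and order donors by area over one shared log-dilution range. I'll also try log(antigen/bare) at 1/100, even where it looks saturated. This may not hold on our platform, so I'll check each readout's rank correlation with the hospital values.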